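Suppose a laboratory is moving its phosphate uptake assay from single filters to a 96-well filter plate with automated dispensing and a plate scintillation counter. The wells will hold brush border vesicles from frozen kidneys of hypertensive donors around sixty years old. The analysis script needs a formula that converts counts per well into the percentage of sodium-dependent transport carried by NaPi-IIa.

Most people would first compare LC-1 wells with vehicle wells and call the lost counts NaPi-IIa. Consider what produces those counts.

Each well records sodium-dependent transport plus background. For every treatment, subtracting wells with 125 mM KCl from wells with 125 mM NaCl leaves the sodium-dependent signal, S.

LC-1 suppresses the NaPi-IIa, NaPi-IIb and NaPi-IIc terms of S together, so:

Estimated total SLC34 percentage = 100 × [1 − S(LC-1)/S(vehicle)].

BAY-767, if its selectivity holds at the working dose, removes only the NaPi-IIa term, though not necessarily all of it, so:

Minimum NaPi-IIa percentage = 100 × [1 − S(BAY-767)/S(vehicle)].

In such vesicles, the first quantity exceeds the second by some 20–40 points. Changing the counter does not change what LC-1 blocks, so using it alone likely inflates NaPi-IIa.

Although this calculation has not been benchmarked against another measure of human NaPi-IIa activity, it is the recommended one. Put all three treatments on every plate, using 100 µM inhibitors, 1% DMSO and 10-second uptake at 25°C and pH 7.4. Have the script return both percentages.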